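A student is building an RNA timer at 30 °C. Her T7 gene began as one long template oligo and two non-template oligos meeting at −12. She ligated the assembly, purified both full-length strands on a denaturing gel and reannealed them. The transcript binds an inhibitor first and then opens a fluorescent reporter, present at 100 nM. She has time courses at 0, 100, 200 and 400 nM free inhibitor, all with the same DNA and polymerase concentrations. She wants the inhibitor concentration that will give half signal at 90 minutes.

Strand choice matters when a T7 promoter still carries a nick at −12 during transcription. A break in the non-template strand then roughly doubles response time at 30 °C, while one in the template strand has little effect. Here the junction was ligated and only full-length strands were kept. The promoter is intact, so the ordinary mass balance applies without any redesign or correction.

Let transcription proceed at a steady rate r after a lag L. The RNA made by time t is then r(t − L).

If binding is fast and one-to-one, the free inhibitor consumes its own concentration, I, of RNA. Opening half of the 100 nM reporter takes another 50 nM. At the half-response time h, therefore:

r(h − L) = I + 50 nM.

Rearranging gives a straight line:

h = L + (I + 50 nM)/r.

The student can apply it as follows.

1. Subtract the closed reporter's background from each trace, and scale the result to the signal of fully opened reporter.
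2. Read h where each trace crosses one half. Final fluorescence cannot substitute for this, because every saturated reaction ends at about the same level.
3. Plot h against I + 50 nM and fit a line. Its slope is 1/r, and its intercept is L.
4. Check that the points follow the line. Upward curvature at high inhibitor may mean that transcription is fading, in which case only the linear range should be used.
5. Solve for the required inhibitor: I = r × (90 minutes − L) − 50 nM. A negative answer means that the reaction is too slow even without inhibitor and needs more gene or polymerase, followed by a new calibration.
6. Run the calculated concentration in replicate, keeping the temperature, DNA preparation and enzyme batch the same.

The fitted rate already describes the intact gene that she will use, so she can set the timer directly from it.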